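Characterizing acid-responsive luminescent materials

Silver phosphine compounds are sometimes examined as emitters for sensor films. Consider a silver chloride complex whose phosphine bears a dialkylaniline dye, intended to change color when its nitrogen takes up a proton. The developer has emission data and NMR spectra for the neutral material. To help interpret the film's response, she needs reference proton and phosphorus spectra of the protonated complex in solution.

The chloride already on silver is the crucial detail. With triflic acid, AgCl can precipitate even from cold solution, making the supposed reference a phosphonium salt. Instead, add one equivalent of HCl in CD₂Cl₂ over dry ice. The second chloride apparently keeps silver coordinated, so the reference represents a dichloroargentate zwitterion rather than the simple cation.

Begin at −70 °C, then approach −50 °C until the broad, proton-decoupled ³¹P signal shows silver splitting. Further warming risks decomposition. Precedent covers only one ligand, so confirm the splitting and its persistence for each dye.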